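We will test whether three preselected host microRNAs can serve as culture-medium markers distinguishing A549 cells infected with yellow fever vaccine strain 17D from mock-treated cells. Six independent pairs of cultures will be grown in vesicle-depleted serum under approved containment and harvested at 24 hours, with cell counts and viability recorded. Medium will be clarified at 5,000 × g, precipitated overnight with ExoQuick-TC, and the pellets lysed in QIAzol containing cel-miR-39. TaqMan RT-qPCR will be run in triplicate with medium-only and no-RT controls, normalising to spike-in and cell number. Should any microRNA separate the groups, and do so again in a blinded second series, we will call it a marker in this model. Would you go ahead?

My first thought is about what ExoQuick-TC will bring down. It is used to collect vesicles, but polymer precipitation is unselective, and this medium will also contain flavivirus particles of roughly 50 nm, secreted NS1 and protein-bound microRNAs. A 5,000 × g spin will leave these in suspension. That would undermine a claim that the microRNAs are packaged in exosomes. Your claim, though, is only that they distinguish infected from mock medium, and a microRNA can do that whatever carries it. I see no need for a gradient or further purification.

Next I wonder about leakage from damaged cells, which could raise many microRNAs at once. Harvesting at 24 hours should precede most cytopathic effect, depending on the dose, and your counts and viability readings will help show whether it did. Even some infection-induced leakage would alter the explanation for a marker without removing its ability to separate these groups.

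Serum is another possible source, since depletion leaves some bovine microRNA behind, often identical in sequence to the human form. Both groups receive the same serum, however, and the medium-only control measures that background. RNA carried in with the inoculum is what an ordinary matched mock treatment accounts for.

Finally, I consider normalisation. The spike-in enters at lysis, so it corrects for extraction and reverse transcription but not for precipitation yield. Random variation there would tend to hide a difference, while a consistent effect of infection on recovery would be part of the assay you are validating. Using cell number also avoids relying on a housekeeping RNA that infection might shift.

I would go ahead as planned. I am fairly confident that none of these risks threatens the conclusion as you have worded it, and a microRNA that separates the groups again in the blinded series can reasonably be called a marker in this model.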